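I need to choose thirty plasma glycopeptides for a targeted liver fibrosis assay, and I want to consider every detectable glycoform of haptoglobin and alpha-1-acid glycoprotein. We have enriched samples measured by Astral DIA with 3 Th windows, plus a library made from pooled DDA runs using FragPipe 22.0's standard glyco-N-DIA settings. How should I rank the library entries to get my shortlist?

Rebuild the candidate list before ranking it. Your library may lack almost half of what was identified, because those settings export a glycan only if it has a UniMod identifier. Extra runs or search compositions cannot change that.

Run the DIA files straight through Byonic with MS1-derived precursors. Expect about fourfold more matches than via DIA-Umpire, while MSFragger reading them as DDA yields hardly any. Merge the hits with your library entries, rank by repeat detection and convincing Y ions, and confirm in a targeted pilot that your thirty can be quantified.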